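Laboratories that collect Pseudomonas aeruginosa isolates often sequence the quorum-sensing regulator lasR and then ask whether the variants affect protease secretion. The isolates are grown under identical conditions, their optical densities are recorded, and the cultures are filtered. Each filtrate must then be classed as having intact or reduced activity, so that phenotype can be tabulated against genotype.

The choice of substrate matters most. Hide powder azure, the customary "total protease" reagent, can give normal readings for lasR mutants that have lost most of their activity against casein and elastin. This can happen in clinical isolates even when a laboratory reference pair separates cleanly. Base the classification on casein, which reports several LasR-regulated enzymes, together with elastin, which mainly reports LasB.

Dilute replicate filtrates to a common OD600 equivalent. Apply 30 µL to a 6 mm disk on skim milk agar and measure clearing after 16 hours at 37°C. Digest Elastin-Congo Red with the same filtrate, centrifuge, and read the blank-corrected A495. Convert both measurements to relative activity using dilutions of wild-type filtrate.

With isolate genotypes concealed, place each threshold between proficient and deficient controls. Two retained activities mean intact, and two low activities mean reduced. Repeat borderline or split results, reporting persistent splits by substrate.

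The evidence covers few strains in one medium, so check the assays with isogenic parent and mutant pairs, preferably including clinical backgrounds.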